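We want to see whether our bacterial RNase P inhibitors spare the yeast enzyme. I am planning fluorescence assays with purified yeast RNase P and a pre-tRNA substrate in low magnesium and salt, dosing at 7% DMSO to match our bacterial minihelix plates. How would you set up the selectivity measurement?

Your 7% DMSO comes from a different assay. Thermotoga maritima RNase P tolerates 30% with a minihelix in high Mg²⁺ and salt, but in practice only about 2% under more native conditions. Yeast needs its own check, because vehicle normalization hides solvent inhibition. Compare calibrated, inhibitor-free initial rates in triplicate with no solvent, 7% DMSO and 10% PEG 200, a substitute backed only by use. Keep DMSO if it matches a clear solvent-free rate. Otherwise, use PEG 200 if activity and solubility hold, or reduce DMSO using stronger stocks.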